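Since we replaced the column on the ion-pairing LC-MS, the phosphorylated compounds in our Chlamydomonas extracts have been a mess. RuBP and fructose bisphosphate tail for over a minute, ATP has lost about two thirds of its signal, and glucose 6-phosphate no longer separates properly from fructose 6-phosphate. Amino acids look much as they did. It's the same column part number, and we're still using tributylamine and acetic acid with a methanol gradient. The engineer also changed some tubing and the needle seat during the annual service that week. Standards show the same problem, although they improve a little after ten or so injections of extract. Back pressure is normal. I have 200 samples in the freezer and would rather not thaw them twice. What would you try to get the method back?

Your phosphates are most likely sticking to fresh metal in the new tubing, needle seat or column frits. That fits the badly affected bisphosphates and ATP, the unchanged amino acids, and the improvement as extract coats the active sites. Keep the samples frozen for now.

Ask the engineer whether steel replaced PEEK or other inert parts, and swap back if so. Have the connections remade too, since a small dead volume could spoil the hexose phosphate separation. Then inject ATP and an amino acid through a PEEK union in place of the column. If only ATP tails or disappears, the instrument is contributing. If both look good, suspect the column, and confirm with the old one if you still have it.

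To passivate the instrument, remove the column, disconnect the MS and follow the manufacturer's procedure, typically about 0.5% phosphoric acid in 90% acetonitrile for several hours or overnight. Rinse with water until the effluent matches its pH before reconnecting. Condition the column with 20 to 30 injections of spare extract or around 100 micromolar ATP, diverted to waste, until areas level off. Follow with blanks to check carryover.

If tailing returns, try about 5 micromolar medronic acid in the mobile phase, checking for ion suppression. The more lasting fix is the same stationary phase in PEEK-lined or coated hardware.

Should the tailing clear but the hexose phosphates still overlap, the column may need longer to equilibrate with tributylamine. Make fresh eluent, usually 10 mM tributylamine and 15 mM acetic acid at about pH 5, and run it for several hours. If that and a shallower early gradient fail, request a column from another batch.

Start the samples once six injections of spare extract give ATP and RuBP areas within about 10%, with no upward trend and the isomers resolved. Thaw in daily batches, split off a reserve aliquot as you do, and run a pooled QC every ten injections.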